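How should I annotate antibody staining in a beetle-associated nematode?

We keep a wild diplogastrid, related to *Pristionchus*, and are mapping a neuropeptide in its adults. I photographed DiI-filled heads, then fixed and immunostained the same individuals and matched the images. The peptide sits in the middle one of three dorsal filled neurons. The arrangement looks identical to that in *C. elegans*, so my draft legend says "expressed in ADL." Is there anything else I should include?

Include that cell's axon route, because being in the middle does not make it ADL. Homologous neurons can gain or lose dye uptake and still leave a familiar trio. The *C. elegans* row is ASK, ADL, ASI, whereas the matching row in *P. pacificus* is most likely ADF, ASK, ADL. If your worm follows the latter, your peptide is in ASK.

Take fresh stacks through the nerve ring before fixation and follow all three axons. Your ADL candidate is the one that stays out of the amphid commissure, enters the ring laterally and sends branches dorsally and ventrally. Name its neighbors from there, then overlay the antibody signal.

For support, try DiO separately. In *P. pacificus* it fills only ADL and ASJ, although your species may differ. Add any independent markers you have validated, and inspect the endings last. A posterior ADL, together with a front cell bearing two cilia on a swollen base, would favor the *Pristionchus* arrangement.

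Neither map is established for your isolate, so call the assignment putative and state the evidence.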